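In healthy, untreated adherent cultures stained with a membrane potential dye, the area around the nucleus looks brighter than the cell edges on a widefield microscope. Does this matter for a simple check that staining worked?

No, that is the normal appearance, and it doesn't matter for a staining check. Assuming this is a mitochondrial dye such as TMRE or TMRM, mitochondria crowd around the nucleus, and the cell is much thicker there than at its edges. A widefield microscope collects light from that whole depth, so the center looks brighter even when the mitochondria all have the same potential.

Just focus on the thin edge of a cell at 40x or 60x. If you see distinct threads or short rods against darker cytoplasm, with a relatively dark nucleus, the staining worked and you can carry on. Find your field in transmitted light and keep the excitation low, since prolonged illumination can make mitochondria flicker, fragment and lose dye.

If you also want to confirm that the signal depends on potential, add 5 to 10 µM FCCP or CCCP to a spare well and image it at the same settings. The mitochondrial pattern should largely fade within about 10 minutes. This works for TMRE and TMRM, but is less dependable with MitoTracker dyes that are retained after loading.

When you move on to measurements, about 20 nM TMRE or TMRM for 30 minutes at 37°C is a good starting point, with the dye left in during live imaging. Set the exposure so that the bright perinuclear region doesn't saturate, and compare whole cells or equivalent regions between conditions. A treatment that rounds cells up can make them look brighter through thickness alone, so confocal sections are the better choice if cell shape changes.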